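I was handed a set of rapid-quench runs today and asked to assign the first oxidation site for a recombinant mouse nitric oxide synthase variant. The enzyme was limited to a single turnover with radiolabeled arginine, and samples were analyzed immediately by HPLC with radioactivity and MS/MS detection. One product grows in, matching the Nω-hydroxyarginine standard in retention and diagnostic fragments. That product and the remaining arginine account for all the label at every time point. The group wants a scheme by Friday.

First I check whether anything more oxidized was present to give rise to this peak. When an assay makes Nδ,Nω-dihydroxyarginine, that product can lose a hydroxyl without enzyme and leave a false intermediate. I would then age the protein-free samples and remeasure them before assigning a site.

Here, substrate and one monohydroxy product hold all the label from the start, so there is no dihydroxy pool to break down. I can read the time course directly. I will fit the formation curve and draw a solid arrow from arginine to Nω-hydroxyarginine.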